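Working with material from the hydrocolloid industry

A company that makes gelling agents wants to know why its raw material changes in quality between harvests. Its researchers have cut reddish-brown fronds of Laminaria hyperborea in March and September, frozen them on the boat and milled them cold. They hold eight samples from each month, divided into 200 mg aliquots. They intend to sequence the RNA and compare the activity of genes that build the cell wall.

A hasty extraction on a standard spin column would probably give little RNA, and the researchers might wrongly blame their sampling or storage. The conventional CTAB procedure for difficult plant tissue is the right starting point here.

There are gel-forming seaweeds for which that convention fails. Agar-producing reds have fewer troublesome compounds, so a long purification mostly costs RNA, and a fast guanidine and silica method recovers severalfold more. Laminaria, whatever the tint of its fronds, is a kelp and thus a brown alga. Its alginate and phenolics need removing, and CTAB can be expected to outperform columns.

A typical version runs as follows.

1. Prepare RNase-free buffer containing 2% CTAB, 2% polyvinylpyrrolidone, 2 M sodium chloride, 25 mM EDTA and 100 mM Tris-HCl at pH 8. In a fume hood, add 2-mercaptoethanol to 2% just before use.
2. Disperse each frozen aliquot in 1 mL of buffer and incubate at 65 °C for ten minutes.
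3. Let it cool, then mix with an equal volume of 24:1 chloroform and isoamyl alcohol, omitting phenol. Centrifuge at 12,000 g for ten minutes.
4. Transfer the upper phase and repeat the chloroform extraction.
5. Add a quarter volume of 10 M lithium chloride to the final aqueous phase and leave it overnight at 4 °C.
6. Pellet the RNA at 12,000 g for thirty minutes in the cold. Rinse with 70% ethanol, air-dry briefly and dissolve in water.
7. Digest residual DNA with DNase.

A few micrograms or more per aliquot is a reasonable expectation. Guidance for seaweeds rests on limited sampling, so try three aliquots of a single powder before committing the collection. Accept the procedure if it supplies enough RNA with a 28S/18S ratio of 1.0 or higher. Look also for absorbance ratios close to 2, treating them cautiously when the concentration is under about 80 ng/µL.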